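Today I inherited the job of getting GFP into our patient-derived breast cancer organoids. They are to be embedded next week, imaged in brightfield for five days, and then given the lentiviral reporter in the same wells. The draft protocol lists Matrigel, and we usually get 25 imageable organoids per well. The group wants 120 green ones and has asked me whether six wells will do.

Six wells of plain Matrigel would give me next to nothing, because the set gel shuts out the vector. I need to embed in a 1:1 mixture of Matrigel and packed 0.5 wt% alginate microgels. It is tempting to think that anything containing Matrigel and fine-meshed alginate must be equally impassable, but that inference fails here. I should expect roughly eight or nine organoids in ten to turn green.

I'll mix at 4 °C, seed evenly near the surface where growth is better, and allow 5–10 minutes at 37 °C for setting. After the brightfield series, the vector goes into the medium.

At a fraction of 0.8, the count is 120 ÷ (25 × 0.8) = six wells, with nothing spare. The evidence covers only one reporter in this organoid type, so I'll first test dose and exposure against pure Matrigel, suspension-transduced and vector-free controls, then redo the sum. A few days after transduction I'll also count green cells within organoids at each depth, since a positive organoid may be patchy.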